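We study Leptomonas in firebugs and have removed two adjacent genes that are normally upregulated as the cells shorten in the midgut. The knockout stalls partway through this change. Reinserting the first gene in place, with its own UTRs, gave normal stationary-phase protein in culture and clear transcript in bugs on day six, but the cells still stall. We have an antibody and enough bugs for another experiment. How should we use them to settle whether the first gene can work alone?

Spend them on staining midgut cells. Your construct could be making RNA in the bug without accumulating protein, however well it behaves in stationary phase. The precedent for this is limited to qualitative work in Leishmania, but your antibody allows a direct check.

First restore both genes as one uninterrupted native fragment, ideally at matching copy number. Feed that line, wild type, the knockout and your add-back to parallel groups. Dissect on day six and, if wild type already expresses the protein, just before the stall. Process cultured add-back cells alongside with the same antibody dilution and exposure. Set the threshold using knockout cells from bugs. Sort images by cell morphology, then score brightness, location and proportion positive for each form.

If the two-gene fragment rescues and your add-back matches its staining, the first gene is insufficient in this knockout. If equivalent forms stain only in the controls, question the construct. If the expressing forms never appear, missing protein might either produce or reflect the stall. Those two outcomes establish only that this construct failed to rescue.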